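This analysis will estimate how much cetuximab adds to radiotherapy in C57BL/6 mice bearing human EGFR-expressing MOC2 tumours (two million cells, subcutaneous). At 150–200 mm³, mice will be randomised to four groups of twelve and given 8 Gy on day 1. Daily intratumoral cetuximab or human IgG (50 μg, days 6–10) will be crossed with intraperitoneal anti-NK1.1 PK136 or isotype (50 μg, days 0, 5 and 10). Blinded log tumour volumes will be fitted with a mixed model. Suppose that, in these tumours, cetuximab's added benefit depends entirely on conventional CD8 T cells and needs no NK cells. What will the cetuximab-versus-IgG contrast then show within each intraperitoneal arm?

Cetuximab should slow tumour growth relative to human IgG in both intraperitoneal arms, by about the same amount on the log scale. The mixed model should show a cetuximab-by-time effect emerging after dosing begins on day 6, with a cetuximab-by-depletion-by-time interaction near zero.

The reason is that PK136 leaves the responsible cells in place. It could erase a CD8-dependent benefit, and so falsely implicate NK cells, only if it also removed much of the tumour-reactive CD8 population. In C57BL/6 mice, NK1.1 is expressed on NK cells, ILC1s and many NKT cells, but on only a minority of activated conventional CD8 T cells. The great majority lack the antigen and will survive all three doses. Losing that small subset is unlikely to reduce the benefit appreciably, and the NK cells themselves are, by assumption, dispensable for it.

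NK depletion may still make tumours grow faster overall. That would affect both the cetuximab and IgG groups within the depleted arm, which is why each cetuximab group will be compared with its own IgG control.

We will report both contrasts as ratios of geometric mean tumour volume, with confidence intervals, and compare them through the interaction term, since twelve mice per group will leave some scatter between estimates. The expected result is two similar ratios below one, indicating that cetuximab's added benefit persists after NK depletion.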